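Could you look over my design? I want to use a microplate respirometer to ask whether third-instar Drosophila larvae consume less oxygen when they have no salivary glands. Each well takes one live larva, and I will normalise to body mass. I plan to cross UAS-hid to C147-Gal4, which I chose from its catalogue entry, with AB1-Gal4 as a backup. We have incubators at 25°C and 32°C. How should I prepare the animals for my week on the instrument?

Change the driver before you fix the date. Both C147- and AB1-Gal4 give no surviving larvae with UAS-hid, and T155- and 34B-Gal4 are no better. I suspect they hit vital tissues as well, but even if they merely destroy the glands sooner or more fully, your wells will be empty.

First, obtain the third-chromosome, GawB-derived hsp70-Gal4. Without heat shock it is active in the glands in all three instars and undetectable elsewhere. With hid it gives larvae that have no detectable glands and can pupariate. I would not assume the same of another insertion.

Second, cross it to a stock carrying UAS-hid and UAS-GFP.nls, and in parallel to the reporter alone. Treat any other candidate the same way. This pilot also tells you whether your own hid stock is suitable.

Third, move about 50 hatchlings per cross onto fresh, moist yeast paste. They might manage on other food, but this diet does get them to pupariation.

Fourth, use the 25°C incubator and give no heat shock. I would keep everything below 30°C, including the respirometer, to be safe from body-wide Gal4 induction. Expression is still gland-restricted at 29°C, and you shouldn't read 30°C as a sharp switch.

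Fifth, inspect a few siblings at every instar. In the reporter-only cross, search the whole body for green nuclei outside the glands. You need that cross because hid can eliminate stray expressing cells, and damage to another tissue could alter oxygen use. In the hid cross, confirm that the glands are gone by the age you will measure.

Finally, count puparia and scale up the crosses to allow for losses.

When expression is confined, the glands are absent and survival is sufficient, book your week and run the unheated hsp70-Gal4 hid larvae beside reporter-only larvae reared the same way.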